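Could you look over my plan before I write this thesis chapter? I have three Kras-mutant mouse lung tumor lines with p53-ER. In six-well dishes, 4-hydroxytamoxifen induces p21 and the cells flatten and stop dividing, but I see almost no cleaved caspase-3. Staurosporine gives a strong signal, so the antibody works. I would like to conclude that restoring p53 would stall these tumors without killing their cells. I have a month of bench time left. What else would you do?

Spend that month repeating the experiment in 3D Matrigel, with dishes running alongside. Cells like yours can show only arrest on plastic, yet show arrest plus apoptosis in a gel, as the tumors do. Staurosporine proves that you can detect death, but it says nothing about whether your dishes allow p53 to cause it.

On day 0, suspend each line in three parts cold Matrigel to two parts medium. Try 5,000 cells per well of a chambered coverslip, going lower if untreated colonies merge. Let the mixture solidify at 37°C and add medium on top. Plate your monolayers too, and include cells without p53-ER in both arms to catch drug toxicity.

On day 2, start 100 nM 4-hydroxytamoxifen or vehicle, and replace it every day.

On day 5, use three sets of wells from each arm:

- Add calcein AM and ethidium homodimer to the first. Don't harvest the colonies, or you may lose the very cells you want to count. Image at several depths and divide dead cells by live plus dead cells.
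- Use the second for cleaved caspase-3. Give gels an hour in 2% paraformaldehyde, then an hour in 1% glutaraldehyde. The latter holds the gel together but fluoresces, so quench it and inspect the background. Permeabilize, block, and leave the antibody on overnight, trying 1:200 first.
- Pulse the third with BrdU to measure arrest. For flow, release colonies with cell recovery solution for 45 minutes at 4°C, then trypsinize.

Judge each arm against its own vehicle across all three lines. You can claim apoptosis if both death readouts climb and the dying cells aren't just in the cores of big colonies, where they can die anyway. If only the gels show it, put both labeled results in the chapter.

This behavior is known from a single mouse system, and not every lab sees it, so let your comparison decide. If you can get sections of treated tumors, check them with TUNEL and Ki67.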